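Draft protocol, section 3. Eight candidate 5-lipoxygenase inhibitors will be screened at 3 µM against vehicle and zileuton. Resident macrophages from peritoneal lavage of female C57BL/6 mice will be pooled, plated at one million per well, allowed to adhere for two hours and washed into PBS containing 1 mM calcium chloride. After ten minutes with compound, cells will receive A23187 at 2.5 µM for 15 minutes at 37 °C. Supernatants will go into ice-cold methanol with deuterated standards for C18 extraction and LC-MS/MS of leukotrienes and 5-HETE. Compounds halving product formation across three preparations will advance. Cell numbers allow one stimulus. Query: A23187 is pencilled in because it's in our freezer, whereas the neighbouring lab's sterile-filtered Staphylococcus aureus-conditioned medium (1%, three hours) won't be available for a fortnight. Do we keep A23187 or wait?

What you need from this screen is to know whether a compound reduces 5-lipoxygenase product formation in intact cells, so the question is whether the ionophore could misinform you about that. A23187 bypasses receptors and raises calcium directly, releasing arachidonic acid and activating the enzyme. Your buffer supplies the calcium, resident peritoneal macrophages are good leukotriene producers, and 2.5 µM for fifteen minutes is a conventional challenge. I see no reason to expect a weak signal.

Could treated wells differ from vehicle wells for some other reason? Pooling and a common adherence step give them the same cell population, and sex is constant throughout. Deuterated standards and LC-MS/MS largely deal with recovery and interference from the compounds. Toxicity is possible, but 3 µM for twenty-five minutes in total offers limited opportunity, and a three-hour stimulation would offer more. A compound acting on FLAP or substrate release could also pass, but it would pass with conditioned medium too, so that belongs to characterising the hits.

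The best argument for waiting is that potency can depend on the stimulus, and a strong ionophore response might understate some inhibitors. Protein-free PBS may likewise flatter lipophilic ones. Those points limit how far you can extrapolate to inflammation in an animal, but you are making a coarse first cut at 50%, with zileuton showing how a known inhibitor behaves in the same cells. Nothing you describe suggests that these candidates target a route peculiar to bacterial activation.

Conditioned medium would be more relevant to infection, but it brings variable toxin content, broth components and time for secondary signalling and product breakdown. With only one stimulus available, that would make a fall in leukotrienes harder to attribute to the pathway you are screening.

Keep A23187 and run the section as drafted. I am confident it suits this purpose, and waiting a fortnight is unlikely to give you a better selection.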